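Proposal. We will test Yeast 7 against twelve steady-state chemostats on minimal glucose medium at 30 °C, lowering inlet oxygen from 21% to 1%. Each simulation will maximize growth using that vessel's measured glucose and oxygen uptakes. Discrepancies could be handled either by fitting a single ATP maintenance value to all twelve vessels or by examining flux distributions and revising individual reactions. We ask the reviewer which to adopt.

Review. Most readers would ask whether the model will miss the shift to fermentation, as it does with glucose alone constrained, but your measured oxygen uptakes address that.

What remains is that one global parameter would be correcting errors across two different regimes. An optimizer uses whatever the equations permit, and an unrealistic route may pay off only once a particular resource runs short. The error then collects at one end of the series, and a global adjustment merely spreads it around.

For Yeast 7, that end is the high glucose-to-oxygen ratio of your leanest gas mixtures. Growth there is inflated by a loop through r_1117, a mitochondrial aspartate transport reaction. It is assigned to Agc1, whose documented functions are glutamate transport and aspartate-glutamate exchange, and it lacks known support as written. A fit would give you an exaggerated maintenance requirement and spoil the aerated predictions.

Please adopt the second approach. Set r_1117 to (0, 0) for all twelve vessels and retain the true exchanger. Show predicted minus measured growth against the uptake ratio for both versions, where the block should trim the high-ratio excess and leave the rest nearly unchanged. If some excess survives, take the worst vessel, hold growth at its optimum and minimize total absolute flux. Trace internal fluxes far above substrate uptake, and block unsupported reactions individually, rerunning the full set each time. Then fit maintenance, reporting slope and residuals as well as correlation.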